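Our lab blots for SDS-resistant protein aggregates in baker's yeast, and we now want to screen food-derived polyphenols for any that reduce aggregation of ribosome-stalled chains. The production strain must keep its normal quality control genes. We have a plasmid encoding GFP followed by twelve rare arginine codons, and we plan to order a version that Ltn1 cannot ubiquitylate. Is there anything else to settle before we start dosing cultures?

Settle the reporter first, or your untreated cultures may have no signal to reduce. Removing lysines lets stalled chains escape Ltn1 and gain Rqc2's alanine-threonine (CAT) tails. However, lysine-free GFP accumulates poorly, and with an arginine-codon stall it gives tails without detectable aggregates in plain extracts.

Order an HA-tagged Protein A ZZ domain instead, since it stays abundant without lysines. Change every lysine to arginine with yeast-preferred codons, and keep the tag and junctions lysine-free. Follow it with a hammerhead ribozyme and in-frame GFP, with no intervening stop, so that ribosomes stall at the cleaved end.

Make versions with and without lysines, each with and without a stop before the ribozyme. The two stop controls should give similar bands. Clear lysates at about 1,000 g for five minutes, because aggregates pellet at 16,000 g. Boil in SDS and blot everything, including the stack.

Before dosing, confirm a slow aggregate smear well above the tailed monomer. The evidence is qualitative and does not separate carrier from stall trigger, so keep both and pilot them in your strain.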